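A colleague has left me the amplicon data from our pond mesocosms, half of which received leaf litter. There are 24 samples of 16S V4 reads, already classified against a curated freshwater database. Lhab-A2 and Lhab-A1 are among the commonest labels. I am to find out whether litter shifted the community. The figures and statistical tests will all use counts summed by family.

Seeing Lhab-A2 makes me pause, because that tribe appears to hold *Polaromonas* relatives as well as real *Limnohabitans*. This matters when someone turns the label into a genus name. At that scale, minor errors in the reference alignment can alter the answer, and I would need to realign references and reads together, with all neighbouring genera, and compare trees across sequence lengths.

Here, though, every count is pooled by family. Both parts of Lhab-A2 lie within Comamonadaceae, so a read adds to the same total whichever part it belongs to. Rebuilding the trees to separate them would change nothing in our comparison.

I will use the existing classifications. After the routine checks of blanks, chimeras and sequencing depth, I will remove chloroplast and mitochondrial reads, sum by family, and divide by each sample's total. Then I will compare litter and control communities, treating the mesocosm as the replicate. The methods will state the database version and confidence cutoff, and the results will call these reads Comamonadaceae.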